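A hasty reader would say the senescent cells had gone. A day of bafilomycin, which inhibits lysosomes, can nearly abolish the standard senescence stain a week later, yet the chemotherapy-treated cells remain enlarged and keep their arrest markers. Probably the lysosomal enzyme that develops the colour is still disrupted.

My malaria reading is similar. Dormant parasites in liver cells count as killed only once they are cleared away. At drug doses that harm the host, counts often rebound, possibly because clearance needs healthy cells, and a useful compound looks inactive. Both assays seem to borrow machinery that the treatment disturbs.

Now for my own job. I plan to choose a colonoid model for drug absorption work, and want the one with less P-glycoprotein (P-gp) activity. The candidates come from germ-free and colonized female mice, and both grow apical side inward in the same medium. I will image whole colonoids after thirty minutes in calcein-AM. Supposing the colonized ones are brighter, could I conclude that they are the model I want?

I would be borrowing machinery too, from cells with very different histories, and any change in it would show up as a change in my answer. Esterases generate calcein's fluorescence, as the lysosomal enzyme generates the stain and the host removes the parasites. Those steps apparently slow down, whereas mine may speed up. I could pick the stronger pumper believing it the weaker.

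So I could not conclude that. Colonization can raise carboxylesterases strongly while also raising P-gp, although the link to brightness remains unproven. Exported dye also stays in the lumen, within my image. I could report only a brightness difference, with no direction for efflux. To choose, I will grow insert monolayers, verify their polarity and barriers, and measure digoxin transport both ways, with and without tariquidar. I want the model with less inhibitor-sensitive efflux.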